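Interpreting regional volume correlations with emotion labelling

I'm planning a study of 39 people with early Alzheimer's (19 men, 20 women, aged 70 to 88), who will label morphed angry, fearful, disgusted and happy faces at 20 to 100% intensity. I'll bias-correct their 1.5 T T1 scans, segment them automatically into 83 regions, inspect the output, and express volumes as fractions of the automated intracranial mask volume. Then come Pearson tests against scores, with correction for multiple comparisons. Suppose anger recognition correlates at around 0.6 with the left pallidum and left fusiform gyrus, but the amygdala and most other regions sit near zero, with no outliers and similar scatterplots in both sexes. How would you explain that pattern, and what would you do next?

The shared denominator deserves the first look, because head size or mask error could make volume fractions track performance. That would, however, push many regions in the same direction. An effect strong enough to give 0.6 would hardly leave most regions near zero, and the similar plots in both sexes argue against a sex-related head size effect. General atrophy fits poorly for the same reason.

Selection matters more for the size of the effect. With 39 people, 0.6 gives a p value of roughly 0.00005, surviving correction even across 83 regions and four emotions. Its 95% interval is roughly 0.35 to 0.77, though, and the strongest correlations in a screen tend to be overestimates. The amygdala's interval, roughly ±0.3, still allows a modest association.

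The likeliest explanation is a real regional association, plausibly reflecting fusiform involvement in face perception and basal ganglia involvement in anger processing. It does not establish causation, left lateralisation or amygdala irrelevance. The next step is to model both volumes together with age, cognitive severity and intracranial volume, and compare correlations directly across emotions and hemispheres. These two regions should then be prespecified in an independent sample, with a face identity task to separate perception from emotion labelling.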